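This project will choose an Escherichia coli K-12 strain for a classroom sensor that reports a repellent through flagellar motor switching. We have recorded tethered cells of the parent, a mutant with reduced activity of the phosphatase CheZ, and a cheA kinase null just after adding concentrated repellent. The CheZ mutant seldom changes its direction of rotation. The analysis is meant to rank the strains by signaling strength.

We will not rank strains from this dose, because a weakened brake plus strong stimulation may suppress switching through excess signal. We will titrate every strain from zero through the parent's maximal response, calculate switches per tracked minute, and allow curves to fall. We will check whether the mutant exceeds the parent at low doses and drops below it at high doses. We will then weaken the mutant's pathway by partly lowering CheY expression. Restored switching would support excess signal, whereas insufficient signal predicts no rescue. Until then, inversion here remains a hypothesis.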